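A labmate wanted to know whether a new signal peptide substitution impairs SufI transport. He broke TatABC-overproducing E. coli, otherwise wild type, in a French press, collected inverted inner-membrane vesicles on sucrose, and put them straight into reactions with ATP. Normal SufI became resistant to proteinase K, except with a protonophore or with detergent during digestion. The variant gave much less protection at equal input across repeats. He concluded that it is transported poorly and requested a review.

Divide all protected SufI by its input for each substrate, correct for loading, and compare the two as he intended. His conclusion holds. Tat assays need the glycolipid MPIase added back when the machinery has been rebuilt from detergent extracts or purified subunits, because too little accompanies the proteins. His vesicles went directly from cell breakage and collection into the assay, so they retain their own supply. The normal substrate and its controls confirm that they work. He can report the transport defect without supplementing anything.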